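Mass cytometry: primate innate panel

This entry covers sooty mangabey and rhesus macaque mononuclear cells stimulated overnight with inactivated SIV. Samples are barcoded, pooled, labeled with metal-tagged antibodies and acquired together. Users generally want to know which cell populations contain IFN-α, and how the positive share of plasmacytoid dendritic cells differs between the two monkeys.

1. Culture each blood sample as it arrives. Holding tubes for a batch may cost much of the mangabey response.
2. Pipette in brefeldin A to 10 µg/mL at 2 hours of stimulation. Both species are strongly induced by then, but mangabeys switch off sooner. Metal tags cannot detect interferon that has left the cell, so a late addition can make responders appear negative.
3. On first use, test additions at 2, 4 and 8 hours with the same blood, plus a held tube, because both timing rules rest on sparse evidence.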